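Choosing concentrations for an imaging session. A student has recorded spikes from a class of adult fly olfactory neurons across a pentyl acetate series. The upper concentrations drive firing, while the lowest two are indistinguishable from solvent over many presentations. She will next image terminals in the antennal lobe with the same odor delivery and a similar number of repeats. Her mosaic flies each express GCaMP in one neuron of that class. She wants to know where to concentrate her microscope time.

She should concentrate on the range that drives spiking and expect little or no detectable signal below it.

Electrode recordings can be a poor guide when many labeled axons of the same type end together. Their combined fluorescence averages away independent fluctuations, exposing a response too small to see in individual cells. At best, detectability is d′ = Δr√N/σ, where Δr is the rise in firing rate, σ is its trial-to-trial standard deviation, and N is the number of axons contributing light.

In these mosaics, N is one. The unlabeled neighbors enter the same glomerulus but supply no indicator signal. Imaging therefore samples one neuron, just as the electrode did, and adds optical noise. Pooling gives her no reason to expect a lower threshold.

The ordinary design is appropriate. She should present solvent, the stronger of the two ineffective concentrations, and the effective series. She can then outline the labeled arbor, calculate ΔF/F, average repeats within each fly, and compare each concentration with solvent. The one low step serves to bracket the threshold under the microscope.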